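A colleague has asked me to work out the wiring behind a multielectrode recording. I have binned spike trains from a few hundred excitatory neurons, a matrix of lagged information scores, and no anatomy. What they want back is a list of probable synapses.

A list copied from the largest scores could be full of unconnected pairs, since one cell reliably preceding another's silence scores well too. I need to plot score against lagged correlation, count the tail's negative share, and exclude negative pairs. If that share is large, I may get several times as many synapses at unchanged precision. Background subtraction comes second.

Mistimed lags can also flip genuine connections negative. Given precise timing and uneven delays, I'll first locate each cross-correlation peak using roughly 1 ms bins and sign there, checking this unproven combination against simulated wiring.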